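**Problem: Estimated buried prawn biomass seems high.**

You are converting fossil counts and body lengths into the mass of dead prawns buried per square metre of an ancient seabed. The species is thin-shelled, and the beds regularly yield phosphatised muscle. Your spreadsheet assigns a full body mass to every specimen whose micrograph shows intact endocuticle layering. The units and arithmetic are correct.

**Cause:** Your total may credit empty moults with flesh. Prawns can shed cuticle with its innermost laminae intact, so the lobster-derived layering rule cannot establish even probable carcasses.

**Fix:** Reinspect whole fossils and sum masses only for those containing muscle. Where muscle routinely survives, exclude well-exposed, verifiably empty bodies as moults. Selective carapace loss strengthens that assignment, given calm water and rapid covering. Report the rest separately as indeterminate.

Do not apply a blanket correction, because the rule's error rate is unknown. Check it against your reclassified specimens.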